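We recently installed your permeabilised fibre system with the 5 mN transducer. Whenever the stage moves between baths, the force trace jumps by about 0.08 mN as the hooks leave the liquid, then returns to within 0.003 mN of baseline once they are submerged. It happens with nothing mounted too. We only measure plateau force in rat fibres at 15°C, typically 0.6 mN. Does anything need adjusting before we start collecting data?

No, nothing needs adjusting. The jump comes from surface tension pulling on the hooks as they pass through the meniscus, which is why you also see it with nothing mounted.

What matters is that the trace comes back once the hooks are submerged. Yours returns to within 0.003 mN, or 0.5% of a typical 0.6 mN plateau, which is far smaller than the variation between fibres. The 0.08 mN jump is over before you take your reading, so you don't need to subtract it or filter it out.

Take your baseline with the fibre submerged in relaxing solution, then subtract that from the steady plateau in activating solution to get active force. Keep the baths filled to the same level so the hooks sit at a consistent depth. If your analysis picks out maximum force automatically, set its window to exclude the transfers, so that the jump on leaving the activating bath isn't counted as the peak.

You can go ahead and start collecting data.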